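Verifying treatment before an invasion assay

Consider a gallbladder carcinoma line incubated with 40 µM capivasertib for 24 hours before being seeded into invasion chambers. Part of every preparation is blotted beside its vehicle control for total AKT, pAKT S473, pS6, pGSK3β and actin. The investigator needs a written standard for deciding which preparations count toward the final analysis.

A band's intensity reflects both how much lysate was loaded and how much of that protein the cells contained. Prolonged ATP-competitive inhibition can deplete cellular AKT, so insisting on equal AKT bands can exclude correctly treated preparations.

Establish even loading with actin, and calculate each target as (treated band/actin) divided by (vehicle band/actin). Accept preparations in which pS6 and pGSK3β are reduced, whether total AKT has declined or stayed level. Determine the expected direction of pAKT in pilot experiments, since it usually increases with capivasertib but can decrease in some settings.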